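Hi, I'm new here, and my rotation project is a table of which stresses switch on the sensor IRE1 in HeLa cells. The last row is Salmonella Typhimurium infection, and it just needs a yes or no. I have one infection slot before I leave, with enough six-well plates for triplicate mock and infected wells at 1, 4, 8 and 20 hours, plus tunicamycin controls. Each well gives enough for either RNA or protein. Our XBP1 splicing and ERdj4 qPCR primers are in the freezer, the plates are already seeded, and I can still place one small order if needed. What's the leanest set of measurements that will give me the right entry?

Start with what has to happen before your primers see anything. IRE1 clusters, phosphorylates itself and cuts XBP1 RNA. A separate ligase joins the pieces, the spliced message is translated, and that protein induces ERdj4. Increased splicing is therefore good evidence for yes. Its absence is weaker evidence for no, because your table asks about the first step and the primers report later ones.

For a simple chemical stress, that gap rarely matters. Live Salmonella, however, injects proteins that alter host processes, so there is a risk that IRE1 switches on while little spliced message accumulates, though labs have had mixed results on this. I don't know that this happens here, but tunicamycin in uninfected cells cannot exclude it. ERdj4 cannot either, since it lies further along the same chain. Once every well has become RNA, you have no way to check.

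Some wells should therefore go to IRE1 itself. A Phos-tag gel slows the phosphorylated form, letting one total IRE1 antibody show both forms, with tunicamycin marking the shift. This costs an RNA replicate, which is tolerable for a yes or no across four times. Those times cover early and late infection, so timing worries me little. Poor invasion matters more, because uninfected neighbours dilute both signals.

Order total IRE1 antibody and Phos-tag reagent together. For each condition and time, use two wells for XBP1 splicing and one for the blot, lysed with phosphatase inhibitors. Skip ERdj4. Confirm invasion by plating a little gentamicin-protected lysate from the protein wells. Enter yes if either readout consistently exceeds mock, noting which. Enter no if both stay flat while infection and tunicamycin worked. I would trust a yes strongly and a no moderately.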